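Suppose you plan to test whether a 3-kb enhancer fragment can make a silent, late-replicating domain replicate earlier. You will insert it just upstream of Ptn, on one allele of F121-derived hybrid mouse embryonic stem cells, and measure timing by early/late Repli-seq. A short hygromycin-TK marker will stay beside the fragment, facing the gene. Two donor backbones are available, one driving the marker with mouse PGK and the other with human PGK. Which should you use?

The two promoters are not interchangeable. At this site, a short mouse PGK cassette can advance replication by itself, so a comparison with parental cells could credit the enhancer with the marker's effect. The same cassette driven by human PGK causes no detectable advance. Stronger transcription or readthrough may explain the difference, but so may sequences within mouse PGK, so an extra terminator is no assured cure.

Build a 2.0-kb hygromycin-TK unit with a polyA signal, driven by human PGK. Expression is lower, but it supports selection in 350 µg/mL hygromycin. Keep the transcript short, because human PGK also advances timing when it drives the 96-kb Ptn gene.

Make two independent clones carrying only the cassette, and profile them alongside parental cells. Compare log2(early/late) between edited and unedited alleles in 50-kb windows, subtracting the parental difference between homologs. If these controls shift beyond replicate variation, first try excising the marker, and retest. Otherwise, proceed with the human PGK backbone and measure the enhancer against the cassette-only clones.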